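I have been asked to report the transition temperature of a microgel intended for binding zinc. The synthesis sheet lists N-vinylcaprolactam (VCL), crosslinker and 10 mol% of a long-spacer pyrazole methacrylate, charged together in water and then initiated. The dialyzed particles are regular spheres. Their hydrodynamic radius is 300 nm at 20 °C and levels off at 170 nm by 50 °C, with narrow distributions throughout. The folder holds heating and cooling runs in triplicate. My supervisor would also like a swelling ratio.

Curves like these arise because chains rich in VCL hold water when cold and release it when warm. The shrinking particles diffuse faster, and the instrument converts diffusion into a hydrodynamic radius. That reading requires VCL to have entered the network during synthesis.

When would I doubt that? Fast-reacting methacrylamides with pyrazoles close to the backbone can leave VCL out of a batch product, possibly because the growing chains become too hydrophobic. Near 15 mol% feed, the result can be tidy spheres of almost pure comonomer that ignore temperature. With such a monomer, I would measure composition first and consider adding it later in the reaction.

This sheet, though, specifies a long-spacer methacrylate. That type follows the feed over roughly 5–15 mol%, and 10 mol% lies inside the range. The substantial shrinkage fits as well. I have no reason to change the recipe or hold up the ordinary analysis.

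First, I will confirm that the sample equilibrated at each step and that the software used the viscosity of water at each temperature.

Second, I will average the repeats and plot radius against temperature, keeping heating and cooling separate. Aggregation would push size and polydispersity upward, whereas these distributions stay narrow as size falls.

Third, I will fit a smooth sigmoid to the heating curve and take its steepest point as the transition temperature. Fitting the repeats individually will give me the spread. I will not force the answer to 32 °C, since a comonomer can shift it.

Fourth, I will calculate the volume swelling ratio as the cube of the radius ratio. Here that is (300/170)³, or about 5.5.

Finally, I will overlay the cooling curve to see whether the starting size returns. I will report the transition, the ratio and any hysteresis as the normal behavior of a VCL copolymer microgel.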